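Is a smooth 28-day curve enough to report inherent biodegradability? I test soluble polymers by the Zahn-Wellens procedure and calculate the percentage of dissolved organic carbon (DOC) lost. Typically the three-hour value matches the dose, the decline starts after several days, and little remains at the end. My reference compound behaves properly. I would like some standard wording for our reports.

Curves like that arise whenever carbon gradually leaves solution. Microbes may be oxidizing it, or the chains may be splitting into pieces that cling to sludge and glass. At three hours those pieces have yet to form, so that check cannot exclude them.

With your present data, write: "DOC removal was X% after 28 days. Biodegradation was not distinguished from sorption and may be substantially lower."

To say more, follow oxygen consumption for 28 days in sealed respirometer bottles with CO₂ traps, and take starting and final DOC from that same set. Keep inherent-test loading, meaning 100–500 mg/L washed sludge solids and 2.5–4 mg solids per mg test carbon. Provide ample headspace, replicates, blanks, and reference and toxicity controls.

Express blank-corrected uptake as a percentage of the dose's theoretical oxygen demand, and let that figure decide. If it misses 60% while DOC removal is far higher, examine the monomers and residues. The problem has been demonstrated for very few materials, so the paired readings are how you learn whether yours are affected.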